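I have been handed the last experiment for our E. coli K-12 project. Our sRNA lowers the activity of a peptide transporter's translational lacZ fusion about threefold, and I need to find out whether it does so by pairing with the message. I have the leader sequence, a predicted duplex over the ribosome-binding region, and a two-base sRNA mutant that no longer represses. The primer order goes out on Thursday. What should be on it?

I should find every site that the mutated sRNA segment could pair with, then order compensating changes at those sites singly and together. The same bases may pair at two places on this message. If so, our sRNA mutation breaks both duplexes, and repairing just the predicted one could give no rescue even though that site is real.

The search therefore comes first. I'll take the 10–15 sRNA nucleotides around the mutation and scan the whole leader and early coding region, allowing wobble pairs. Then I'll mask the top hit, predict again and look by eye. Short, weak matches stay in, even away from the ribosome-binding region.

Next I'll draw each duplex and mark the bases facing the mutation. My substitutions must restore pairing while sparing the Shine-Dalgarno core, start codon and local fold. Two sites would mean three new fusions: first site, second site and both, the last carrying four changes.

I'll assay these and the original fusion with empty vector, wild-type sRNA and mutant sRNA. Fold repression is empty-vector activity divided by activity with sRNA, calculated within each fusion because leader changes can shift the baseline.

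If only the combined fusion responds well to mutant sRNA and escapes the wild type, both sites contribute. If each single-site fusion responds to both sRNAs, the sites are probably redundant, so lingering wild-type repression won't make me discard a site. I'll check the switch by gel shift, comparing both sRNAs on the combined mutant RNA. Claiming that two molecules bind at once would require stoichiometry.

A clean switch at one site would need no further constructs. If rescue fails and there is no other site, or the combined change fails too, I'll consider misfolding, a wrong prediction or indirect regulation. How often joint repair is needed is unknown, but I can finish the search before Thursday.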